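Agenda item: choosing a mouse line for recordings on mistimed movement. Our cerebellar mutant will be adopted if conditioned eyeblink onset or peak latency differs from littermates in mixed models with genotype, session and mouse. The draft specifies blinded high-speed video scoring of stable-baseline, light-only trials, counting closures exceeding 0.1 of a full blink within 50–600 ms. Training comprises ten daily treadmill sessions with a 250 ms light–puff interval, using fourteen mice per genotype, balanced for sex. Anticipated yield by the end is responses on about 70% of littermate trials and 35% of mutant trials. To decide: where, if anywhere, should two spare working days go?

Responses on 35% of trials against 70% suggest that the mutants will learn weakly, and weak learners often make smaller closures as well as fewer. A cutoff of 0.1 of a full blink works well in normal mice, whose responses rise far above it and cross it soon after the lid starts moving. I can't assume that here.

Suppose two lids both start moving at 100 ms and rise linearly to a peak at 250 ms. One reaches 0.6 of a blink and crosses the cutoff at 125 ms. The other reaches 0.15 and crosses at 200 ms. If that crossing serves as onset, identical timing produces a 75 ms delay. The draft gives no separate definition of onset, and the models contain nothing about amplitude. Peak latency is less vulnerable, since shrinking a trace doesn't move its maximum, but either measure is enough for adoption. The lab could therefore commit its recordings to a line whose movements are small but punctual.

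Is every counted closure a response to the light at all? A stable baseline does not exclude a stray lid movement that starts afterwards. If such movements supplied the detection on, say, 7% of trials in both groups, they would make up a tenth of littermate responses and a fifth of mutant responses. Spread evenly over 50–600 ms, they would average 325 ms and pull the mutant means further toward that time. Peak latency is therefore at risk too, and redefining onset would not protect it. Stray movements that barely clear the cutoff should appear as a scatter of small closures when amplitude is plotted against latency.

The two days should go to making that plot and adding each trial's amplitude to both latency models, so that the genotypes are compared at similar response sizes. As a check, refit with a cutoff above any scatter of small movements, chosen blind to genotype. Adopt the line only if a latency difference persists among large responses at amplitudes that both groups reach. Otherwise, mistiming remains unshown and the line may simply learn weakly.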